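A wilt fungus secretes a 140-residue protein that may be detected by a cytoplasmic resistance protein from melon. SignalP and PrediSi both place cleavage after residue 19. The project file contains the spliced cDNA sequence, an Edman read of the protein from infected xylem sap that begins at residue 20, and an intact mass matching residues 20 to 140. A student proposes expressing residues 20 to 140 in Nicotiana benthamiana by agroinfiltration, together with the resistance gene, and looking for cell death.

The Edman read shows that the natural protein starts at residue 20, exactly where the proposed construct starts. To see why that settles the design, follow how a response comes about.

During infection, the fungus makes a precursor, removes its signal peptide and releases the remainder. An intracellular receptor meets that remainder after it enters a host cell. Transient expression imitates this by making the mature protein directly in the cytoplasm, so someone has to decide where it begins.

Usually that decision rests on software. When programs disagree, or the predicted peptide runs beyond about 30 residues, the chosen cut may remove part of the real protein and abolish recognition. Since an uncut precursor can also fail, an uncertain boundary calls for the full-length form and several staggered deletions.

Here the boundary has been observed in material from infected plants. The intact mass supports it, and both programs agree on an ordinary length. Deleting 19 residues therefore removes nothing that the secreted protein contains, and a series of deletions has no boundary question to answer. The student's design is appropriate.

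Each residue takes three nucleotides, so removing k residues means starting at nucleotide 3k + 1. With k equal to 19, amplify from nucleotide 58 through the native stop, adding a start codon in front. Clone the product into the usual binary vector and verify its sequence. Infiltrate it with and without the resistance gene, alongside the resistance gene alone and a pair already known to react. Repeat on separate plants.

Consistent necrosis confined to the combination supports recognition. If the control pair reacts and the candidate does not, report that no response was detected in this assay. Check protein accumulation and, if practical, test resistant and susceptible melon before dismissing it, because a substitute host can miss weak responses.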